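A wheat breeder would naturally assume that a line which fails against bunt fungus indoors will fail outdoors too. Yet I read that artificially chilled, greenhouse-grown plants can become diseased despite carrying resistance that works in the field, probably because prolonged cold weakens their defences.

Staphylococcus aureus offers a looser example. Targocil, which blocks export of a wall polymer, stops its growth in broth, but far higher doses can fail to stop that polymer accumulating in serum. Nobody knows why. In both cases, vulnerability in the artificial setting overstates vulnerability in the natural one.

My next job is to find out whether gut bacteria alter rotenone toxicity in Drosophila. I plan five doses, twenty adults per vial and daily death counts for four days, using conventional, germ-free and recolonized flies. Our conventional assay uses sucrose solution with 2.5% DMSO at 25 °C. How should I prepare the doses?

My germ-free flies correspond to the greenhouse wheat and broth cultures, though I am travelling the other way, carrying a tolerance into the artificial setting. The challenge I could overlook is the solvent. For unknown reasons, 2.5% DMSO alone can kill germ-free adults while conventional ones tolerate it. I would credit bacteria with detoxifying rotenone, and a solvent-free control would expose the mistake without rescuing my curve.

So I will design around 0.25%, adding 250 µL of fully dissolved 400× stock per 100 mL, and first pilot that vehicle against solvent-free sucrose in germ-free flies for all four days. For comparability, I will rerun the conventional flies at 0.25%. Every group gets its own vehicle and solvent-free controls, including the recolonized flies, since returning bacteria need not restore tolerance.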